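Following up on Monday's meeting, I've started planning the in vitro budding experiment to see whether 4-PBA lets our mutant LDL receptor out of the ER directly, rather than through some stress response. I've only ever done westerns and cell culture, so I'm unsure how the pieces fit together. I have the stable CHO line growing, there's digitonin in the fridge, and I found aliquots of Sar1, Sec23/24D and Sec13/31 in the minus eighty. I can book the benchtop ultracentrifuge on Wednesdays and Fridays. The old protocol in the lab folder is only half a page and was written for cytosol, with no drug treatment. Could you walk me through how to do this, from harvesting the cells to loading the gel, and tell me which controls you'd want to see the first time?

You'll permeabilize untreated cells, add coat with or without 4-PBA, and blot the released vesicles. Adding drug only in the tube is what excludes a cellular stress response. These are starting conditions, so pilot the coat amounts.

Trypsinize two or three nearly confluent 10 cm plates, add soybean trypsin inhibitor, and wash in cold chloride buffer (110 mM KCl, 20 mM HEPES pH 7.2, 2 mM MgCl2). Your old protocol probably uses acetate, which may mask the drug by competing for its binding site on Sec24, so also desalt any coat proteins stored in acetate. Treat the cells with 40 µg/mL digitonin for five minutes on ice, dilute with buffer, and pellet at 300 g for five minutes. Nearly all cells should take up trypan blue. Wash twice, then resuspend in about 300 µL.

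On ice, assemble 100 µL reactions in chloride buffer with equal cells (25 µg protein), 2 µg Sar1, 2 µg Sec23/24D, 4 µg Sec13/31, 0.2 mM GTP, 1 mM ATP, 40 mM creatine phosphate and 0.2 mg/mL creatine kinase. Add neutralized sodium 4-PBA to 10 mM, and incubate at 37°C for just 10 minutes to limit contamination from post-ER membranes.

Spin at 14,000 g for 15 minutes at 4°C. Take only the top 75 µL, since any carried-over cells will swamp your signal, and spin that at 100,000 g for 30 minutes. Mark the tube's outer side, because the pellet is invisible. Dissolve it in 15 µL sample buffer, heat at 55°C for 15 minutes, and load everything beside 2% and 5% input.

The first time, run no coat, coat alone, coat plus drug, drug without coat, and coat plus 10 mM NaCl. Add Sar1 H79G as an inhibitor if available. Blot for LDL receptor, ERGIC-53 as a positive control, and ribophorin I, which should stay behind. Avoid calnexin as the ER marker, since the drug can increase its packaging. Vesicle yield can also fall, so normalize to cargoes that don't use the drug's site, such as syntaxin 5, membrin and Rer1. You want more of the immature receptor band, dependent on coat, without more ribophorin. ERGIC-53 should fall with drug.

If ERGIC-53 doesn't bud without drug, try the old cytosol protocol alongside to distinguish inactive coat from bad membranes.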